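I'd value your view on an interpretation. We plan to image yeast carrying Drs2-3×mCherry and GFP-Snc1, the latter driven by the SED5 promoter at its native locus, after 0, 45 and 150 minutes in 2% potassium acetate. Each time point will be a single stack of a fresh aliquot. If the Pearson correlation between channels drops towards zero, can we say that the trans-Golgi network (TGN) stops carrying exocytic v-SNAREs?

Most readers would ask about cumulative bleaching, but fresh aliquots rule that out.

The gap is between what you measure, a single protein, and what you claim, which covers its whole class. Members of a class can respond differently to the same treatment, so one may fade from a site that another still occupies.

Yeast has two exocytic v-SNAREs, and at low expression in acetate they behave in just that way. GFP-Snc1 is diffuse in upwards of 95% of cells, while GFP-Snc2 brightly labels the remodelled TGN. The cause isn't known. Your falling coefficient would reflect a featureless green channel, and your conclusion would be wrong: Snc2's correlation with the TGN protein Tlg2 actually rises in starvation.

Make Snc2 your reporter, with one N-terminal GFP under the SED5 promoter at its own locus, and keep the Snc1 strain for comparison. Keep Drs2 too, because an integral membrane protein avoids the release that peripheral Golgi proteins can suffer in starved cells. Before calculating any correlation, record what fraction of cells has foci in each colour. Snc2 and Drs2 each overlap with Tlg2, so they should overlap with each other, but verify that directly.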